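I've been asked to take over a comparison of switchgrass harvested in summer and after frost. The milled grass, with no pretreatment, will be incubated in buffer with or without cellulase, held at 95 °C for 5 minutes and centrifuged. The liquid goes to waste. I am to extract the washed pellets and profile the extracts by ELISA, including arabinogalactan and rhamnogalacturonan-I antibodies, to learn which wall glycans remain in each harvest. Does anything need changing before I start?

The combination of raw switchgrass, heat and those two antibodies makes me pause. Five minutes at 95 °C substantially lowers arabinogalactan and rhamnogalacturonan-I signals in the liquid from enzyme-free incubations of this grass. If I were reading that liquid, I would leave the buffer samples unheated and compare heated with chilled digests, in case they were affected as well.

But everything I will put on a plate comes from the pellet. Heating barely changes the antibody profiles of un-pretreated solids, so the loss in the supernatant gives me no reason to alter this design. Switching to ice would leave the cellulase intact while I wash the residues, and would add validation work without improving the answer.

What I need is a consistent endpoint for the two harvests, with digests and controls treated the same, and the existing protocol provides it. I'll heat every tube for 5 minutes at 95 °C, wash and extract the pellets, and run the antibody panel as written.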